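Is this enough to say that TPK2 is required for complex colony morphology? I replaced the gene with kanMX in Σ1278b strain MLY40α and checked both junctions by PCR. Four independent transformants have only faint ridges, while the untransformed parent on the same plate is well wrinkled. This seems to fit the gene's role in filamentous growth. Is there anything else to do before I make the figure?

Sequence RIM15 and repeat the deletion in a parent where it is intact. MLY40α carries 1216G>T, which puts a stop at codon 406 of a 1,770-residue protein and eliminates its kinase domain. Its nominally congenic partner, MLY41a, lacks this change.

The stop alone costs very little wrinkling, which is why your control looks fine. Losing TPK2 alone also has a weak effect. Combining them removes much of the structure, and your comparison credits all that extra loss to TPK2. Independent transformants agree because they share the parent. A role in filamentation does not reliably predict smooth colonies either.

1. Confirm your own stocks by sequencing, and inspect any genome data for other stops or frameshifts. Heterozygous sites in the diploid reveal differences between the haploids.
2. Delete TPK2 in verified MLY41a. If you only have MLY40α, repair or cross out the allele and resequence. Relabel your present transformants as double mutants.
3. Compare strains of the same lineage, ploidy and mating type. MATα colonies here are somewhat less complex whatever their RIM15 allele, and diploids are largely smooth.
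4. If the MATa and MATα knockouts disagree, cross the RIM15⁺ tpk2Δ::kanMX strain to a rim15Δ::natMX partner. Dissect tetrads and collect wild type, each single and the double in both mating types.
5. Grow several segregants of every class together on yeast extract and peptone agar with 0.5% glucose. Score them blind on day six.
6. Within each mating type, calculate each mutant's loss relative to wild type. Synergy means the double's loss exceeds the sum of the singles' losses, although ordinal grades make this approximate.
7. Restore RIM15 in the double mutant. The milder tpk2Δ appearance should return.

The evidence for this interaction is qualitative, so that rescue is worth doing. Expect doubles to keep some structure, and the stop to be typically milder than a full rim15Δ. Base your figure's claim on the RIM15⁺ comparison.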